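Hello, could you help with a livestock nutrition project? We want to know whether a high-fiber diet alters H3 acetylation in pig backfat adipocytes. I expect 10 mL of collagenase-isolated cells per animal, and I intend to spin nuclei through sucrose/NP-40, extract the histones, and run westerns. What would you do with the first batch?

Use it to try skipping nuclear isolation. In human abdominal subcutaneous adipocytes, whole-cell acid extraction doubles or triples protein yield, retaining essentially all H3 and most H2B. Pig cells need their own check.

Dounce drained cells in 0.33 M sulfuric acid, initially one cell volume. Spin gently, discard the oil, and rotate everything else for two hours at 4°C. Clear at 100,000 × g for an hour, precipitate the supernatant overnight with 25% trichloroacetic acid, and acetone-wash the pellet.

Blot equal cell equivalents of extract and whole cells for both histones, and adopt direct extraction if recovery holds.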